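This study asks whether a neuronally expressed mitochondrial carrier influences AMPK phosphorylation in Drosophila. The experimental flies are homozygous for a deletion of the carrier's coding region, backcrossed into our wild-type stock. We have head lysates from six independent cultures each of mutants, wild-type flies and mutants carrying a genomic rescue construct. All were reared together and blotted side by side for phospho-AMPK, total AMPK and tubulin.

The primary comparison will be mutant against matched wild type. A driven non-targeting hairpin is needed when a gene is silenced by neuronal RNAi, since hairpin expression can itself elevate head phospho-AMPK. This gene was removed by deletion, so that concern does not apply.

We will analyze log phospho-to-total AMPK ratios with genotype and gel as factors, treating each culture as one replicate. We will report the mutant-to-wild-type fold change and its 95% confidence interval. A difference that is reversed by the genomic rescue will be attributed to loss of the carrier.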